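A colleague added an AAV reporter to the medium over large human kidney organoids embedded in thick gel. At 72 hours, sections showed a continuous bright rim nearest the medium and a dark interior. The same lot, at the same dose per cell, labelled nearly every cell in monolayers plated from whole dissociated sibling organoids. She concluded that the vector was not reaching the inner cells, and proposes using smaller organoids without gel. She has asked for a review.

How many cultured kidney cells an AAV labels depends heavily on its capsid. AAV6 can label nearly a whole human renal monolayer, whereas AAV2 and AAV9 tend to leave most cells dark. When labelling is weak even in freely exposed cells, one should compare serotypes, starting with AAV6, before blaming penetration or slow expression.

Here, however, the sibling monolayers were almost completely labelled. Her capsid enters these cells and her cassette works in them. The bright rim also shows that 72 hours is enough for expression in the organoid. Limited access is the sensible reading, and she should proceed without a serotype screen.

She should suspend smaller, intact organoids without gel, one per low-adhesion well, and keep a few embedded ones for reference. Counting dissociated siblings will let her hold the dose per cell constant. After 72 hours, she should section some organoids to inspect their cores and dissociate others for flow cytometry, gating on untreated controls. LTL and PODXL staining will show whether proximal tubules and podocytes are both reached.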